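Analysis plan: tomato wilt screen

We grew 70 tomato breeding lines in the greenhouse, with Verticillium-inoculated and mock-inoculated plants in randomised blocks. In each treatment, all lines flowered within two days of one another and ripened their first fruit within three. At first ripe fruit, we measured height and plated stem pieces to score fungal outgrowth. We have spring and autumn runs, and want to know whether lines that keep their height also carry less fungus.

For each line, we will divide mean inoculated height by mean mock height, which compensates for inherited differences in stature. Colonisation will be the percentage of stem pieces yielding fungus.

Such a comparison needs extra care when lines develop at different speeds. If slow lines are both more stunted and less colonised, timing alone can make the healthiest-looking lines the most colonised, even when the traits map to separate loci. Our lines flower and ripen almost together, so development time has practically no room to link the traits. We will use the ordinary correlation without adjusting for maturity.

We will plot relative height against colonisation for each run, inspect the plots for outliers and curvature, and calculate Pearson's r. Resampling whole lines 2,000 times will give a 95% bootstrap interval. A clearly negative correlation in both runs would support using height retention as a rough first screen in this material. If the relationship is weak or inconsistent, we will continue to plate every candidate.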